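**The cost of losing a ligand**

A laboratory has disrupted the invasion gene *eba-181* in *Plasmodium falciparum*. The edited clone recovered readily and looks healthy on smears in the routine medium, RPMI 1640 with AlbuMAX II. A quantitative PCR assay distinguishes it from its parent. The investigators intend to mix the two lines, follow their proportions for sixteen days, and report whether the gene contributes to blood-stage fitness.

Every planned culture contains the same supplement. An invasion-ligand knockout can nearly keep pace in AlbuMAX yet suffer a cost many times larger in human serum, so the competition should run in both, side by side.

Divide one base medium, adding 0.5% AlbuMAX II to one portion and 10% non-immune, blood-group-compatible serum to the other. Hold lots, erythrocytes and handling constant. Grow each line separately in each medium for two cycles, so that the disturbance of switching is less likely to be scored as a cost. Then mix synchronized rings 1:1 in replicate wells, sampling immediately and every cycle for eight cycles.

Calibrate the PCR on known DNA mixtures. For each well, regress ln[p/(1−p)] on the number of 48-hour cycles, using only quantifiable knockout fractions p. The cost is the negative of the slope. Report it by medium and test the cycle-by-medium interaction.

Evidence for this effect is narrow, and EBA-181 may behave differently. Check with another serum pool, erythrocyte donor and clone. Neither medium establishes fitness in patients.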